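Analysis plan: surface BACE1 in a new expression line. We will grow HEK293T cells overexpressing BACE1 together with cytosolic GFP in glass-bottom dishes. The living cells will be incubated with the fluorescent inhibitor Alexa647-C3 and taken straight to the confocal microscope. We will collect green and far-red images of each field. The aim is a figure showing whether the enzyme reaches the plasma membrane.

The customary approach is to use a far-red probe for its low background and read its signal as enzyme. The flaw is that a dye can alter the inhibitor that carries it. Alexa647 makes C3 about tenfold less potent, and this conjugate fails on cells already fixed with paraformaldehyde, which call for Alexa488-C3 or Alexa568-C3.

Our cells, however, will be alive when stained, and they overexpress BACE1. Alexa647-C3 stains such cells, so the customary approach holds.

1. We will apply 100 nM Alexa647-C3 for 15 minutes at 4 °C.
2. We will wash twice with HEPES-buffered saline at pH 7.4 and image promptly.
3. We will choose fields in the GFP channel and keep the far-red acquisition settings constant across dishes.
4. We will outline each cell from its GFP image, subtract the local background from the far-red image, and examine the signal along that outline.

We will report a far-red rim around the cells as BACE1 at the plasma membrane and build the figure from those images.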